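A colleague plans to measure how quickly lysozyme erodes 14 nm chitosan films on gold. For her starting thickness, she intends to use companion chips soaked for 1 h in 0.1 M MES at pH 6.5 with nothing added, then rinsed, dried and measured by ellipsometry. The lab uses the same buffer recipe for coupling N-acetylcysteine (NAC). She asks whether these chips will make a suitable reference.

They will. The concern with these films in MES arises during NAC coupling with EDC and sulfo-NHS. At 8–20 mg/mL NAC, the chitosan ends up thinner than it does in buffer alone. Toward the upper part of that range, sulfur also appears on the gold, which likely reflects partial loss of the coating. A chip treated that way would be a poor stand-in for an intact film.

Her reference chips meet only buffer. An hour in 0.1 M MES at pH 6.5 leaves their thickness unchanged, and this is the very treatment against which NAC-coupled films are judged. She has no reason to add sulfur spectra or a coupling-reagent control to this experiment.

The ordinary procedure is enough. She should take reference and test chips from one coating batch, dry them alike, read several spots on each and fit them with the same optical model. Erosion is then the mean reference thickness minus the thickness after enzyme exposure. I recommend that she go ahead with the MES-soaked chips as planned.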